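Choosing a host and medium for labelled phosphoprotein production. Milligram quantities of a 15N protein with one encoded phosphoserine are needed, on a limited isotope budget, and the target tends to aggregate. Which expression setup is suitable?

I would use BL21(DE3) ΔserB with an efficient phosphoserine system such as pKW2-EFSep, grown in rich medium and transferred at high density into supplemented 15N minimal medium. The serB deletion builds up intracellular phosphoserine. Keeping release factor 1 means that failed incorporation mostly gives truncated protein, which is easier to remove than full-length protein with the wrong residue.

For the aggregation, use a cleavable N-terminal SUMO or MBP fusion, with a C-terminal His tag to select full-length chains. If truncated chains stick to the product and the protein can be refolded, run the nickel column in 6 to 8 M urea.

Grow fresh transformants in buffered rich medium to an OD of about 3 to 4, pellet gently, and resuspend in the same volume of well-buffered minimal medium. Use 1 to 2 g/L 15N ammonium chloride, 8 to 10 g/L glucose and about 2 g/L 15N algal hydrolysate. The strain is a serine auxotroph, so plain M9 will not do, and unlabelled serine dilutes the label and inhibits phosphoserine synthesis. Allow 30 to 60 minutes of recovery, then induce with about 0.5 mM IPTG at 18°C for 16 to 20 hours in baffled flasks. Budget for roughly a litre until you know the yield.

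Pilot this at 50 mL with unlabelled ingredients, because success in rich broth does not predict phosphorylation in minimal medium. Check by Phos-tag and intact mass, and harvest earlier if phosphate is lost over time. Purify with phosphatase inhibitors, keep the protein dilute, and finish with size exclusion.

The RF1-deficient B95 ΔserB strain is better when truncations cannot be separated or you need several sites, but with this high-density protocol it can put ordinary amino acids at the site in most of the protein, despite a good yield. Grow it instead at low density directly in complete labelled medium and express at 25 to 37°C, if your budget and the target's solubility allow. Complete labelled rich medium is also a good rescue if phosphorylation stays low in BL21, at higher cost. If a kinase targets your site cleanly, ordinary 15N expression followed by phosphorylation in vitro is cheapest.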